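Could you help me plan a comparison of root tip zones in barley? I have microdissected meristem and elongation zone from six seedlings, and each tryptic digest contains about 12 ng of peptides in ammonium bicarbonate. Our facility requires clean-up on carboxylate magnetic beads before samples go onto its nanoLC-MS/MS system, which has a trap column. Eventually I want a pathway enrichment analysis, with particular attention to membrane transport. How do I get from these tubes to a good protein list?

At 12 ng, bead clean-up (SP2) can lose peptides, probably to surfaces, and enrichment analysis cannot restore missing proteins. Adding polyethylene glycol (PEG) first can more than repay that loss, especially for hydrophobic peptides.

Make a 2% aqueous stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Add 0.75 µL to 14.25 µL digest, giving 0.1%. Mix in 6 µL washed beads (50 µg/µL) and 399 µL acetonitrile, wait five minutes, magnetize for two and discard the liquid. Wash twice with 500 µL acetonitrile and elute twice with 54 µL of 2% acetonitrile. Spin at 20,000 × g for ten minutes, then concentrate and acidify the supernatant, including 0.001% PEG 20,000 in the vial.

Do not substitute SDS. Although 5% is manageable at 250 ng, near your input 1% would cost about three quarters of your identifications.

The best PEG dose is uncertain, so first run 0, 0.01 and 0.1% against unprocessed clean digest in triplicate. Use the lowest fully effective dose for both zones, then build your list.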